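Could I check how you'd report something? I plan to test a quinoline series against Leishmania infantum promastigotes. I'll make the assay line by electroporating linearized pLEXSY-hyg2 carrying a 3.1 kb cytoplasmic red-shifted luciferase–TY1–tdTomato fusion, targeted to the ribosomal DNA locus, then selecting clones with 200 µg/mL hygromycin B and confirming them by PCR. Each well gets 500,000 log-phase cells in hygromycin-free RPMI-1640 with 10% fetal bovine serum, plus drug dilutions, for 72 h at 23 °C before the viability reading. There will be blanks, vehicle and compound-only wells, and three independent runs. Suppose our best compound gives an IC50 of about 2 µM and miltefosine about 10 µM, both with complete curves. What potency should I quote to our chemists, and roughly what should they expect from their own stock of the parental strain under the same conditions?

The only thing separating your line from theirs, in principle, is the cassette, so would that shift drug sensitivity? It sits in one of several ribosomal DNA repeats, and a cytoplasmic reporter has no obvious reason to alter uptake or efflux. The resistance enzyme phosphorylates hygromycin, which resembles neither quinolines nor miltefosine, and there's no hygromycin in the assay to interact with them. I'd therefore expect any difference to fall within ordinary assay scatter, roughly twofold. Quote an IC50 of about 2 µM against L. infantum promastigotes at 72 h, with your three-run spread, about five times as potent as miltefosine. They should expect about 2 µM with the parental strain too.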